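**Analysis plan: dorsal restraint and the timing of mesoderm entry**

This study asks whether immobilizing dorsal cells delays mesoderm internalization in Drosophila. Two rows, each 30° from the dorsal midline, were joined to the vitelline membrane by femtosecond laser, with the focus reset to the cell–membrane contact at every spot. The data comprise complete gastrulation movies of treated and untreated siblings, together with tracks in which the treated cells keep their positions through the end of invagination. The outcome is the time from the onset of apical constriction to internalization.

These stationary tracks arise because the laser attaches cells to a membrane that does not move. Had the focus been 2–5 μm inside the tissue, the rows would be expected to resist and then detach, and only the frames before detachment would represent restraint. In this study, each spot was made at the contact itself, where bonds last, and the tracks confirm that they held. We will therefore use the complete movies, treat both rows as fixed throughout, and report the difference in mean internalization time between groups with a confidence interval.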